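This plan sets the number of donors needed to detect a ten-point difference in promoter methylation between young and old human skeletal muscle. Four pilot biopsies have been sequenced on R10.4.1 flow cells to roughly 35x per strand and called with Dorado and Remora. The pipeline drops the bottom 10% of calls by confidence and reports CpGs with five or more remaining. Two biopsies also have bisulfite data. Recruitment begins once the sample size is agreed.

Sample size will be based on the passing calls actually observed in our target promoters. Reducing mean depth by a tenth would suggest that almost every CpG is testable. However, rejections pile up at certain sites, and around 10% of island CpGs may go unreported.

With one genome-wide threshold, we will tabulate total calls N and passing calls V per site and strand. For islands, CpG-rich promoters and CpG-poor promoters (split at an observed-to-expected CpG ratio of 0.6), filter dropout is count(N ≥ 5 and V < 5) divided by all sites in the class. Sites with N < 5 will be reported separately.

Power simulations will combine between-donor variation with the observed values of V, treating V < 5 as missing. We will rerun them without surviving sites where (N − V)/N exceeds 0.10, since those can be less reliable.

Losses appear to favor unmethylated CpGs, which could inflate baseline promoter means. Evidence for the size and direction of the loss is limited, so we will inspect bisulfite values at lost, high-rejection and other sites before fixing enrollment.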